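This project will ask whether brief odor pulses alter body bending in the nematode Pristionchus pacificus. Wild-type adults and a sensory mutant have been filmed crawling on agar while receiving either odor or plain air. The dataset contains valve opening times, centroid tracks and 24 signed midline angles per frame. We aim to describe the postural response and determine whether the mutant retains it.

We will divide every posture into undulation and turning before testing any response. If one strengthens while the other weakens, total bending could make a responsive strain appear indifferent. Signed averages and phase tests may also overlook changes lacking a consistent side or phase.

Principal components will be fitted to pooled wild-type P. pacificus postures, covering runs and turns, and held fixed for all groups. Each angle vector θ will yield a wave, u = (θ·e₁)e₁ + (θ·e₂)e₂, from the first two components, and a residual, r = θ − u. Our outcomes will be U = Σ|uᵢ| and T = Σ|rᵢ|, with Σ|θᵢ| calculated separately. Using forward movement only, we will average each around pulse onset within animals, then compare odor-minus-air responses between strains.

Support for this approach is limited and comes from C. elegans. We will therefore check that four components explain roughly 85% or more of the variance, that u forms travelling waves, and that T increases with path curvature. Frames with high T will be inspected for tracking faults. Opposite changes in U and T will count as one finding.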